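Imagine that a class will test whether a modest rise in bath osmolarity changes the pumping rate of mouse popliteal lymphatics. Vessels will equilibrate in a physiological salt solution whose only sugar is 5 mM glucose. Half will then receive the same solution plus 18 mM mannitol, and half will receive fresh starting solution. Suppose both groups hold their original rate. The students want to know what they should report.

**Question 1. What should the students conclude, and how should they calculate it?**

They should take the result at face value and report that raising osmolarity with 18 mM mannitol caused no detectable change in frequency. For each vessel, they count contractions over equal periods before and after the exchange and divide by the minutes observed. They then subtract the first rate from the second and compare these changes between groups, treating each vessel as one observation. The group given fresh starting solution accounts for elapsed time and for the disturbance of changing the bath.

**Question 2. When does the bath's composition make this kind of comparison misleading?**

Trouble arises when an ingredient assumed to be inert slows the vessels itself. Sorbitol does this in rat diaphragm lymphatics, even at constant osmolarity, so slowing after its addition cannot simply be credited to osmotic strength. High glucose is another source of trouble. Mouse popliteal lymphatics contract less often at 23 mM glucose than at 5 mM, which means that a glucose-rich buffer supplies an already depressed baseline. Changing the salts also causes difficulty: taking out NaCl to reach 290 mOsm nearly stops rat diaphragm vessels.

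**Question 3. Does any of that alter the reading here?**

It does not. These vessels sit in 5 mM glucose from equilibration onward, and that is the reference level against which glucose suppression is judged. Their baseline therefore has no high-glucose slowing to hide a response. They never meet sorbitol, and their salts stay the same. An unchanged rate also fits the behavior of this preparation, since added mannitol does not slow mouse popliteal lymphatics.

The students should plot both groups, give the difference with its confidence interval, and state that this osmotic step did not detectably alter pumping rate.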